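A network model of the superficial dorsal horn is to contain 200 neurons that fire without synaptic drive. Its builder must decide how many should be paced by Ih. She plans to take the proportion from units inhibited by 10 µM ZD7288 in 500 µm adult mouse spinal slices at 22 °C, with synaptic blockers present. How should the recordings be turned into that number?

The number is 200 × f, where f is the fraction inhibited. A dependent unit enters that fraction only once enough Ih is lost, and here nearly full block can take well over an hour. An early reading therefore undercounts. Measure f in the last five minutes of a 90-minute exposure, counting units at 20% of their pre-drug rate or lower, with parallel vehicle runs for rundown. Expect about three quarters, giving roughly 150 cells. Because inhibition suggests Ih pacing without confirming it, enter the late value as the model's working assumption.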